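A breeder who discards a grafted citrus shoot because its stem is PCR-positive for greening bacteria may be throwing away a resistant plant. Its leaves can stay negative and its wood transmit nothing. The infected rootstock probably feeds bacteria into the stem, where even dead ones register.

More generally, when a conduit joins two places, persistent material detected in one may have been imported from the other.

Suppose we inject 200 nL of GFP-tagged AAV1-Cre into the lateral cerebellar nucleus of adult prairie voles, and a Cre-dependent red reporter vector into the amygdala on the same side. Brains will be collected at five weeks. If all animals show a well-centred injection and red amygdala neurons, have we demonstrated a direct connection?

This inference allows the signal only one way in, and overreaches if there is another. White matter can conduct injected fluid much as the stem conducts bacteria, and the reporter is as indifferent to provenance as PCR. We could therefore announce a cerebellar connection that belongs to a neighbour.

In mice, AAV1-Cre can infect parabrachial neurons, which innervate amygdala and reuniens, without any obvious spill. It probably follows the superior cerebellar peduncle. Suspect this in voles, however consistent the animals, and check as follows.

1. Use smaller volumes, placed dorsally in the nucleus.
2. Follow the peduncle forward and section the entire ipsilateral parabrachial nucleus.
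3. Compare its nuclear GFP with the core and ventrolateral thalamus at one exposure. Brightness approaching the core suggests direct infection.
4. Exclude animals with substantial infection.
5. Report the connection as unresolved until retrograde tracing from the amygdala confirms it.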